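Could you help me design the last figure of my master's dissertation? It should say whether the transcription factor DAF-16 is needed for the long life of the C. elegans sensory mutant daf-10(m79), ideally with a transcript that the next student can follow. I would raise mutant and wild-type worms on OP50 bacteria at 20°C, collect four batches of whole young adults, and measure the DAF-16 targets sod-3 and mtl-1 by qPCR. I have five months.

Build the figure around survival curves. Under those conditions, sod-3 and mtl-1 do not rise in daf-10(m79), although the mutant needs DAF-16 for most of its extra life. Your proposed figure would point readers the wrong way.

Start crossing daf-10 to the null mutant daf-16(mu86) now. Age wild type, each single mutant and the double side by side. Divide daf-10's mean lifespan by wild type's, and the double's by that of daf-16 alone. Expect the second ratio to lie much nearer one, showing a requirement for DAF-16.

For a transcript, try dod-24 and T24B8.5 first, since both fall in daf-10. Measure them in all four strains, normalize cycle thresholds to several reference genes, and test the daf-10 by daf-16 interaction in a two-way ANOVA.

"Can I count on one of those two working?" the student asks.

No. Their decreases have not been established as DAF-16-dependent, and dod-24's needs the nuclear receptor DAF-12. Hand on a marker only if its change shrinks significantly without daf-16. Otherwise, submit the survival figure alone.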